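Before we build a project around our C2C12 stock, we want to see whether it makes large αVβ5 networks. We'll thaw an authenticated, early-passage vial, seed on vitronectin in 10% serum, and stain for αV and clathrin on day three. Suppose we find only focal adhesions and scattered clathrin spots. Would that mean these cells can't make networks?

Many would suspect a drifted or misidentified line, but an authenticated early passage makes that unlikely.

Notice that you'd be inferring inability from one early look, under a condition that seems ideal because it supplies the receptor's ligand. A good ligand can still be a slow route to a large assembly, and at a single time point, slow is indistinguishable from never.

Perfectly capable C2C12 cells take about ten days to build large networks on vitronectin. Your supposed images are what I'd expect on day three, and you could discard a good stock because of them.

Give the cells fibrillar collagen I, on which networks come within one to three days. This is known from images, without a quantified comparison or an explanation. Mix eight parts of 3–4 mg/mL collagen on ice with one part each of 10× DMEM and 10× reconstitution buffer. At pH 7.4, spread it thinly and incubate for 30 minutes at 37 °C. Examine it beside vitronectin at 24, 48 and 72 hours. Judge the stock by interconnected αV and stonin1, and count plaques separately, because a genuine network holds only scattered clathrin.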